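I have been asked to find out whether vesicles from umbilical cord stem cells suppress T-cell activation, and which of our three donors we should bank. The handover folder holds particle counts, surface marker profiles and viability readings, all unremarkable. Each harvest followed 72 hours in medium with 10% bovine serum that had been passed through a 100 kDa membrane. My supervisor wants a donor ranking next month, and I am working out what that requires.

My ranking will only mean something if the cells were functioning normally, and I see no growth curves. That membrane strips most serum protein and much of the growth factor activity. Even at 10% serum, cord cells can slow down and lose immunomodulatory strength within two days, with viability and markers unchanged. I might end up ranking tolerance of poor medium.

I will therefore prepare fresh serum by polyethylene glycol (PEG) precipitation, which should clear particles similarly while sparing about half the protein. I need 10 mL of sterile 50% w/v PEG 6000 per 40 mL of serum. After a night at 4°C and 30 minutes at 1,500 × g, I will sterile-filter the supernatant and supplement at 5%.

Support for this recipe is limited to one stem cell type at that concentration. Before harvesting, I will compare each donor's 72-hour proliferation with growth in 4% untreated serum, which matches the dilution.

The T-cell assay also needs identically processed cell-free medium and a PEG-only control, since leftover bovine material or polymer might affect activation. Then I can rank donors.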